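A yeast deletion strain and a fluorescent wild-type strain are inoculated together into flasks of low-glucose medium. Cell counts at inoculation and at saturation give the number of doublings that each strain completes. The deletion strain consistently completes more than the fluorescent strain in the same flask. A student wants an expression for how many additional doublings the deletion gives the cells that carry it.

Begin with a control flask containing the undeleted parent and the fluorescent reference. Write their mean doublings as W = b + t and Rw = b, where t covers marker and background differences.

Now substitute the deletion strain for the parent. Its doublings change by d. Glucose that it consumes is unavailable to the reference, whose doublings change by n. Thus M = b + t + d and Rm = b + n.

The within-flask difference is M − Rm = t + d − n. Subtracting the control difference removes t but leaves d − n. A gain for the mutant and a loss for its neighbor remain indistinguishable.

Separating them requires comparisons across flasks: d = M − W and n = Rm − Rw.

Therefore, grow both mixtures in parallel with equal replication, matching the reference starter, ratio, inoculum and medium. Estimate d and n with confidence intervals, taking flasks as replicates and days as blocks. The corrected gap approximates d only when the interval for n excludes any meaningful contribution. Even d applies only under this competition, so use monocultures to ask whether the effect persists alone.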